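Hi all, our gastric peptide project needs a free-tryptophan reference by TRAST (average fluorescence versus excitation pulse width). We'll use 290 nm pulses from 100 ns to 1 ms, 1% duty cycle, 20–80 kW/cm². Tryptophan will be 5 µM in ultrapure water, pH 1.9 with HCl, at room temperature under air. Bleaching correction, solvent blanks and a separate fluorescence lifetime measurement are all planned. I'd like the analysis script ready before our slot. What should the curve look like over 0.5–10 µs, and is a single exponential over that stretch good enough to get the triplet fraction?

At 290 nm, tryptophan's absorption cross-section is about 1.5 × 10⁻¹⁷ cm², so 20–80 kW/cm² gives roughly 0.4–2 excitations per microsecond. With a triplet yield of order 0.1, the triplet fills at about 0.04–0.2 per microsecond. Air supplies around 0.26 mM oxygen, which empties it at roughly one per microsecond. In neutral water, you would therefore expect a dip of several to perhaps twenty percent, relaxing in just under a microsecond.

Will water acidified with HCl alone give that same dip? These rate estimates cannot say, and the complication is one that only measurement reveals. Near pH 2 without buffer, the fluorescence can fall within the first few hundred nanoseconds and then climb over 0.5–10 µs, masking the triplet. Slow, light-driven changes in protonation are the suggested cause, though that is not established. The remedy is also empirical: about 40 mM HEPES can make the climb negligible, even in acid this strong. A falling curve alone would not prove that it had gone, since a small rise could hide inside a larger decay.

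Expect a real risk of a rise over that stretch, and do not read a triplet fraction from a single exponential. Use 40 mM HEPES adjusted to pH 1.9 with HCl, and check 0, 10, 20 and 40 mM at 80 kW/cm² to confirm that the shape stops changing. Set the script to fit the whole buffered range across all powers, with a triplet plus slower dark states and your separately measured fluorescence lifetime.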